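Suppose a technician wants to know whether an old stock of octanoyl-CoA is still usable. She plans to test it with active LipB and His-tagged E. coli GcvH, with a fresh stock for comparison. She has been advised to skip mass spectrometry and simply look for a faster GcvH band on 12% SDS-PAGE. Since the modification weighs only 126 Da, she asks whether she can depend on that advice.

Can she rely on the gel?

Yes. Despite the tiny mass gain, octanoylated tagged GcvH migrates visibly ahead of the apo form at this gel percentage.

What will it tell her?

It shows whether transfer occurred. Estimating the fraction converted takes calibration against known mixtures.

How should she decide about the stock?

She should run both reactions alongside apo-GcvH and a no-enzyme control, reading the lower, LipB-dependent GcvH band as product. If the old stock gives that band, it still works as a donor. If only the fresh one does, she should replace it.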